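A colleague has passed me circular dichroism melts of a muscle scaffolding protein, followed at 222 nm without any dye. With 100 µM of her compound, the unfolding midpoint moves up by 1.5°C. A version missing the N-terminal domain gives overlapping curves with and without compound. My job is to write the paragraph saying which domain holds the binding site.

That is very little stabilization for 100 µM compound. Detergent could produce it, domain dependence included, whichever instrument follows unfolding. I will repeat both constructs with vehicle, compound, and 100 µM CHAPS in matched solvent, then compare midpoint changes. Findings elsewhere are inconsistent, and detergents sometimes lower midpoints, so I must measure the sign and size here. Matching patterns would leave the site unresolved. Whatever CHAPS does, I will name the domain only after an independent titration, such as surface plasmon resonance, shows saturation with believable stoichiometry and agrees with the deletion.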